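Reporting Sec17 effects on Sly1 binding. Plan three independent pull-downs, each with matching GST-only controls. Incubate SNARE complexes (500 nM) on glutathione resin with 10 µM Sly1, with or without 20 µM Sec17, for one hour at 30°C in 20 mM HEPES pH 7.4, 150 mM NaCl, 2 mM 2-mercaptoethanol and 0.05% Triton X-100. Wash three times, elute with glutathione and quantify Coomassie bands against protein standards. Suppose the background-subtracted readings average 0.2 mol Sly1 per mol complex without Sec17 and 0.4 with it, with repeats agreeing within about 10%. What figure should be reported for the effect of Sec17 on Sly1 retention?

The direct reading is that Sec17 doubles Sly1 retention, since 0.4 divided by 0.2 is 2. This corresponds to an additional 0.2 mol of Sly1 per mol of SNARE complex.

At these high protein concentrations, Sec17 might instead make Sly1 stick to the resin or to GST. However, the matching GST-only controls contain the same proteins, and their signal has already been subtracted. Expressing Sly1 per mole of recovered complex also corrects for differences in bait recovery, and Sly1, at roughly 75 kDa, runs well clear of Sec17, at roughly 33 kDa.

Some Sly1 may also dissociate during the three washes, so the readings could underestimate occupancy during the incubation. That would matter when calculating an equilibrium affinity. Here the quantity being reported is retention after identical washing, and if Sec17 slows the loss of Sly1, that is part of the effect being measured.

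Finally, the difference is much larger than the scatter. An uncertainty of about 10% in each value gives roughly 15% in the ratio, or about 1.7 to 2.3, which is well above 1.

The direct reading therefore holds. Show the three individual repeats with their mean and standard deviation, and report that 20 µM Sec17 increased Sly1 retention about twofold under these conditions, from 0.2 to 0.4 mol per mol of SNARE complex.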